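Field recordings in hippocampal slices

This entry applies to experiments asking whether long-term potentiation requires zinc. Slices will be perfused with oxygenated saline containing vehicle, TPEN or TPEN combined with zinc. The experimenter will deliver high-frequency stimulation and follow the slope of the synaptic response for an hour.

1. Do not assign the metal from zinc rescue. In aerated, zinc-free buffer, TPEN takes Cu(I) from a strong synthetic ligand through oxygen-driven trapping as Cu(II), and zinc preloading stops that too.
2. Try the membrane-permeant Cu(I) chelator PSP-2, free and loaded with equimolar Cu(I), to test copper separately. Monitor slice health throughout, since toxicity also weakens responses.
3. Keep copper as a suspect unless potentiation withstands PSP-2 despite a measured copper drop. If PSP-2 instead mimics TPEN and its loaded form is inactive and harmless, follow up copper.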